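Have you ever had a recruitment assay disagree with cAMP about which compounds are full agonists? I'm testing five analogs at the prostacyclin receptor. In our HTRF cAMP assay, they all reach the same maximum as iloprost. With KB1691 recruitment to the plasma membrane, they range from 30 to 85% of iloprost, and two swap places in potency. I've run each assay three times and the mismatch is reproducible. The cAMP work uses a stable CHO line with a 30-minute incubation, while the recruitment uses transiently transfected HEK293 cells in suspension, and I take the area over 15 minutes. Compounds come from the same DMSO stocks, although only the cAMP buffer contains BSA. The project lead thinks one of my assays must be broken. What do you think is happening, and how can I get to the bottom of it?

Most likely neither assay is broken. This is the classic pattern of receptor reserve: cAMP is amplified, so partial agonists can reach the same maximum in a stable line, while KB1691 recruitment follows Gs activation more closely and exposes their lower efficacy.

The potency swap could have the same cause, because higher-efficacy compounds gain more potency from amplification. BSA is the next suspect, since it binds lipophilic analogs to different degrees while also reducing losses to plastic. Slow binding could also penalize a compound in a 15-minute area measurement.

Start with the data you have. Check that the HTRF ratios were converted to cAMP and fall within the standard curve, because detection saturation also equalizes maxima. Confirm that the recruitment curves plateau, and compare late responses with the areas.

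Then run both assays in the same HEK293 transfection, with matched BSA and timing, titrating receptor DNA over roughly 100-fold. If reserve is responsible, cAMP maxima will separate at low expression in about the recruitment order. Test the swapped pair with and without BSA. As a further check, your 30% compound at saturation should pull an iloprost EC80 recruitment response down toward its own maximum. If the rankings still disagree, see whether the Gq/11 inhibitor YM-254890 (1 µM, added 30 minutes ahead and left in) changes recruitment, since KB1691 can also respond to Gq/11, which your overexpressed receptor may activate.

I'd tell your lead that the analogs appear to be partial agonists that give full responses in an amplified system, and report both results.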